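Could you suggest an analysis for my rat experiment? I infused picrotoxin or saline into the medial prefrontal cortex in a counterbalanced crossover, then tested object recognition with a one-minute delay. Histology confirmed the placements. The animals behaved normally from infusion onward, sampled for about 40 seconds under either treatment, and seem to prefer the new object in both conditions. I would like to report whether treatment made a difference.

Most people would start with a paired comparison of (novel − familiar)/(novel + familiar), and you should too. That approach misleads with ventral hippocampal picrotoxin, where a "subconvulsive" 100–150 ng per side can reduce sampling and provoke seizure signs in most rats, even unstressed ones. Your infusions were prefrontal, with normal behavior and sampling, so go ahead and report the difference with its confidence interval. Avoid calling the task hippocampus-independent, because dorsal inactivation can disrupt it at your delay. Results vary between labs, so confirm that your own saline index exceeds zero.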